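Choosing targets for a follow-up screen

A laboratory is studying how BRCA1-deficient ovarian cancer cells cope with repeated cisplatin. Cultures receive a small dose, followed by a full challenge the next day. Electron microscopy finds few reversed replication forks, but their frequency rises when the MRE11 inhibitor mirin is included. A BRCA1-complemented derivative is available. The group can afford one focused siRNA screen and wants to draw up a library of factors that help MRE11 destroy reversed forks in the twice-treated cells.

A count of reversed forks records those that formed and then survived until the DNA was extracted. It can be low because MRE11 degraded them, or because forks reprimed through PRIMPOL, leaving gaps instead of reversing. A pre-dose can favor repriming. Mirin can raise the count in either case, since it also suppresses detectable gaps and may steer forks toward reversal. The proposed library could therefore target a process that scarcely occurs in these cells. Settle this before ordering it.

1. Measure degradation independently. Under matching treatments, label with IdU for 20 minutes, then CldU plus cisplatin for 60 minutes. Measure IdU tracts on two-color fibers, with and without mirin. Challenge alone is the positive control and should give roughly 30% shortening that mirin prevents.

2. Count reversed forks where they are protected, without mirin. Four microscopy samples cover the design: deficient and complemented cells, each challenged with or without the pre-dose. A fall in complemented cells points to reduced formation. They adapt more weakly, so replicate enough to detect a drop of about a third.

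3. In every sample, score internal single-stranded gaps on daughter arms, excluding those at the junction. Repriming can roughly double the gapped fraction. Confirm gaps by S1 nuclease shortening of fibers, and check the existing images for a loss of gaps with mirin.

4. Test the cause. PRIMPOL depletion should restore degradation in pre-dosed deficient cells. Overexpression in proficient cells should increase gaps and reduce reversal.

The first two steps carry the decision. If pre-dosed deficient cells have shortened tracts that mirin rescues, the degradation library is justified. If they have intact tracts and more gaps, and reversal falls in protected cells, build the library around repriming.

The evidence covers few cell lines, and redirection is unproven, since mirin might instead keep gaps too small to see. Intact tracts exclude only extensive degradation.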